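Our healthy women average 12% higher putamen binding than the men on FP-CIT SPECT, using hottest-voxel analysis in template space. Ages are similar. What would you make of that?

A difference in that direction is expected, but I wouldn't take the whole 12% as biology. Healthy women often show striatal binding around 5 to 10% higher than men, and your method could add to that through head size.

Affine normalization enlarges small brains more than large ones, but striatal volume grows only as roughly intracranial volume^0.4, so small heads end up with oversized striata. A fixed number of hottest template voxels then stays closer to the peak and gives a higher mean. This applies if you average a fixed volume in a generous mask after affine registration, and much less if you use the single hottest voxel.

I'd check these in order:

- Regress binding on age and sex, then add DET, the native-to-template affine determinant, which is larger for smaller heads. A shrinking sex coefficient, with a size trend within each sex, points to a size effect.
- Repeat the analysis with the voxel count multiplied by DET^0.6, so that it follows striatal size. The change in the gap shows how much it depends on sampling, though some size bias may remain. Corrected values need new normal limits.
- Inspect attenuation correction and the reference region, since poorly fitted Chang outlines or skull thickness can shift ratios by sex.

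Look at the confidence interval too, because with 20 per group it could easily span ten percentage points either way. If the difference survives these checks, it is plausibly real, and I'd use age- and sex-adjusted normal limits.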